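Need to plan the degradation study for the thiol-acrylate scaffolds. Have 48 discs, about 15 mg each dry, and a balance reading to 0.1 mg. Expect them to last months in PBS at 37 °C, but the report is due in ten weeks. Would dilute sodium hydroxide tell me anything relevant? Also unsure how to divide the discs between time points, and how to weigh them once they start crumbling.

Yes, NaOH accelerates ester hydrolysis and shows how the scaffolds break down, but it won't predict their lifetime in PBS, so run both at 37 °C.

Using triplicates, put 18 discs in PBS (weeks 1, 2, 3, 4, 6 and 8) and 21 in NaOH (seven points). Keep three untreated, and use six for a three-day pilot in 0.01 and 0.1 M to choose concentration and spacing. Allow 5 mL per disc, prewet with ethanol, rinse, and refresh solutions weekly.

Record each starting mass and give each disc its own preweighed tube. At harvest, centrifuge or filter to retain crumbs, wash three times with water and dry to constant mass in that tube or on the preweighed filter. Treat losses below about 3% as noise.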